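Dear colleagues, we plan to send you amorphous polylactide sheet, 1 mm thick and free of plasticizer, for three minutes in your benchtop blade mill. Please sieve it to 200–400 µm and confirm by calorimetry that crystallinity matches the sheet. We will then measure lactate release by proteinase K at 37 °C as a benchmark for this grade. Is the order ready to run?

The order treats equal crystallinity as proof of equal material. But a test that counts crystals says nothing about changes among the remaining chains, and those are the ones that enzymes attack most readily.

Your blade mill could cause such a change. Ground PET can keep its crystallinity while some of its mobile amorphous fraction becomes rigid and harder to digest, probably because of frictional heating. We can't assume that polylactide does likewise, but if it does, your benchmark could come out too low with our certificate attached.

Please amend the order to include pre-freezing in liquid nitrogen, cold milling and an unground reference. We will compare triplicate first-heating scans of sheet and powder, measuring the height of the heat-capacity step at the glass transition, to which only mobile chains contribute. If a relaxation peak obscures the baselines, we will use the reversing signal from a modulated scan. With polylactide reference values, the step gives the mobile fraction, and subtracting that and crystallinity from one gives the rigid fraction. If mobile material has given way to rigid beyond measurement uncertainty, the batch should be remade.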